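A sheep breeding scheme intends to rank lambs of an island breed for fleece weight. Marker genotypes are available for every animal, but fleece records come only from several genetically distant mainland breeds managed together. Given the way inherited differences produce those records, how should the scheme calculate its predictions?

Write design-adjusted fleece weights as y = 1μ + Za + e, where Z holds centred genotypes, a contains independent random allele effects of equal variance, and e is noise. Genetic values g = Za then have covariance proportional to G, the scaled ZZ′ across all animals. For recorded animals r and island lambs i,

ĝᵢ = Gᵢᵣ(Gᵣᵣ + λI)⁻¹(y − 1m),

where m estimates μ and λ is residual variance divided by genetic variance.

Fixed breed effects or principal components replace 1m with a fitted ancestry pattern, removing that pattern from what the markers explain. Whether this causes prediction losses is untested. The losses themselves are established in switchgrass: within an unseen, differentiated population, a population factor typically costs about 0.05 in predictive correlation, and components occasionally cost up to 0.4. Random cross-validation fails to expose them.

Sheep may behave differently, and laboratories' results already vary. Therefore drop each mainland breed from training in turn and compare all three models within it. Rank the lambs by the intercept-only equation above unless ancestry terms consistently beat it.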